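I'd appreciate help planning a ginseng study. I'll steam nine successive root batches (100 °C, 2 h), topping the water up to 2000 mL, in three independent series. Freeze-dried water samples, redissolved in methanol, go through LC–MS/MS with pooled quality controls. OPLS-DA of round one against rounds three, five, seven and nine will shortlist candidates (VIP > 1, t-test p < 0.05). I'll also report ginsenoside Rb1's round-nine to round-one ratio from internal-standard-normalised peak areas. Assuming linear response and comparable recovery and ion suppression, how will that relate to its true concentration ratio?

Your normalised peak area tracks the Rb1 concentration in the injected solution. With linear response and comparable recovery and suppression, the response factor cancels between rounds, so you don't need an absolute calibration to obtain a ratio.

Something else could contribute to that signal, most plausibly malonyl-Rb1 losing its malonyl group in the ion source. It would have to co-elute and supply a substantial, changing share of the peak to matter. It normally separates on a reversed-phase column, so integrating at the retention time of an Rb1 standard should deal with it. Any Rb1 formed from it during steaming is really in the water and belongs in your result.

The other consideration is whether preparation preserves the link to water volume. Topping up to 2000 mL keeps the rounds comparable, and freeze-drying equal aliquots into equal methanol volumes with the same internal standard preserves that. Weighing out equal masses of residue would instead give Rb1 per gram of accumulated solids, but nothing you describe calls for that.

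Your peak-area ratio should therefore equal the true round-nine to round-one concentration ratio, within measurement error. Calculate it within each series from the normalised areas, before any scaling for OPLS-DA. It needn't be ninefold, because Rb1 can degrade on repeated heating while fresh roots add more, but that changes the true concentration and your measurement will follow it.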